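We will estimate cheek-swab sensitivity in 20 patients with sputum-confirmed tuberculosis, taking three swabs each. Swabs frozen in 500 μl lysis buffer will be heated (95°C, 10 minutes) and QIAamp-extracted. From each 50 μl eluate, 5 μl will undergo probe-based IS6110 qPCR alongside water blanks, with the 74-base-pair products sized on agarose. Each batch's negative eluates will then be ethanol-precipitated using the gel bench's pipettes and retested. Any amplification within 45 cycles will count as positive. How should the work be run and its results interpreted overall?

The obvious reading is that sensitivity equals the fraction of the 20 patients with any positive swab. However, gel-bench pipettes handle finished IS6110 product, at roughly billions of copies per microlitre, and 45 cycles can detect a few. Carryover into negative eluates is therefore likely, and retesting only negatives can only raise the estimate. Contaminants would match both probe and band size, while water blanks that skipped precipitation would stay clean.

We will therefore precipitate in a pre-PCR area with dedicated pipettes and filter tips, carry blank swabs through every step, and report retests separately. Without those changes, only the first-pass sensitivity holds, provided its blanks are negative.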